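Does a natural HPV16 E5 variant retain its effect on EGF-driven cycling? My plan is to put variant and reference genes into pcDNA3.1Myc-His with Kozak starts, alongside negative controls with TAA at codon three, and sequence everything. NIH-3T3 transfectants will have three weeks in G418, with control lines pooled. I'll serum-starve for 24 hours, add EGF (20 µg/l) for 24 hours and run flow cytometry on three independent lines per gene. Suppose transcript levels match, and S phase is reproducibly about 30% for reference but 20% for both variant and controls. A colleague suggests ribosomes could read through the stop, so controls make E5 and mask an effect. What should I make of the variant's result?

Consider what a control cell actually makes. Ribosomes start at the Kozak sequence and meet TAA, the tightest stop codon, almost immediately. Readthrough is typically well below 1%, so the cell gets at most a trace of E5. To mask an effect, that trace would have to act much like a full dose, yet your reference cells reach 30% S phase against the controls' 20%. The assay clearly has room to show E5 activity.

Timing deserves a thought too. A starved cell meeting EGF takes roughly 12 to 16 hours to reach S phase, so early responders may have left it by 24 hours. A faster variant could therefore look inactive, but it would have to land on the control value in three independent lines, which is unlikely. Similar G1 and G2/M fractions in variant and controls would make it less likely still.

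I would conclude that the variant has lost the reference's enhancement of EGF-driven cycling, or retains too little to detect under these conditions. Readthrough doesn't explain the result. Matching transcripts leave open whether the protein is unstable, mislocalized or inactive, and an anti-Myc blot and staining, if your tag is in frame, would help separate those explanations.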